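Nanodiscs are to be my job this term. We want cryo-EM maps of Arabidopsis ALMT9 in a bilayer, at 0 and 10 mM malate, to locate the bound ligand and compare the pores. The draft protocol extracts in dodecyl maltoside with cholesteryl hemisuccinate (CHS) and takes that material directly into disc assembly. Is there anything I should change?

Extract in 2% dodecyl maltoside alone, and keep CHS out of the assembly mix too. With ALMT9 in detergent, CHS succinate occupies the very sites I want to see, and the classes stay lipid-plugged whether or not malate is added. Whether this carries into discs is unsettled, but I can't count on reconstitution to remove it.

I'll give both datasets symmetry expansion and successive classifications without alignment, searching pore and fenestration density for an unplugged minority. I'll start with CHS-free discs and check what occupies the entry and exit sites.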